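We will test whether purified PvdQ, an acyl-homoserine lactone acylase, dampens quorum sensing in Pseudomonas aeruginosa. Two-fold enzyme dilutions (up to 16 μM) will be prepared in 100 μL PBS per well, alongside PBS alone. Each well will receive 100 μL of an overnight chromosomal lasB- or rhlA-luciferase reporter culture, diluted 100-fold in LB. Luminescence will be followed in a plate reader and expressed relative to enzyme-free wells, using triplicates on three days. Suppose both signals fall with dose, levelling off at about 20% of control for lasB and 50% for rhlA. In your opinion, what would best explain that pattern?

If I ended up wrongly crediting quorum quenching, what would the PBS wells have missed? My first thought is growth, since fewer cells give less light and those controls cannot separate the two. Growth inhibition alone would need to cut cell numbers about two- to fivefold. That seems unlikely from a purified version of the bacterium's own enzyme in half-strength LB, and I would expect it to depress both reporters more equally. Something toxic in the enzyme stock could also track the dose, but it should keep lowering the signals instead of giving two distinct plateaus. Reading optical density alongside luminescence would check both cheaply.

Substrate specificity fits much better. PvdQ hydrolyses long-chain signals such as 3-oxo-C12-HSL, which activates LasR, but essentially spares C4-HSL, which activates RhlR. The lasB promoter depends strongly on LasR, with some RhlR input. The rhlA promoter responds mainly to RhlR, so it is affected indirectly, because Las normally boosts the Rhl system.

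I would therefore read this as real, selective quenching of 3-oxo-C12-HSL, with a direct effect on lasB and a weaker downstream effect on rhlA. The plateaus most likely mark where the accessible long-chain signal is depleted, leaving expression sustained by C4-HSL and basal activity.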